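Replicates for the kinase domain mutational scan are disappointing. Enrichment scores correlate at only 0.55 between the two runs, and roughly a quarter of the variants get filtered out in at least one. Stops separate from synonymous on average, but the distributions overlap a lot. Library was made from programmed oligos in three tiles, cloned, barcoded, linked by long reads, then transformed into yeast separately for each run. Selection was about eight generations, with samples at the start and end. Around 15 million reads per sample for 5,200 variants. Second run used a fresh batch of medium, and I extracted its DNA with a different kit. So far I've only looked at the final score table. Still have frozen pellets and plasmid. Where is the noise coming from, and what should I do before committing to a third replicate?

My best bet is a bottleneck, either at yeast transformation or in the number of plasmid molecules reaching the PCR. At an average of nearly 2,900 reads per variant, more sequencing is unlikely to help. Hold off on the third replicate and work through these:

1. Start with the raw counts. Check what fraction of reads map to assigned barcodes, then compare the two starting samples by barcode and by tile. Variants missing or scarce in both suggest library or linkage gaps, which sequencing the plasmid will confirm. Cloning can skew even a balanced oligo pool, so if many are depleted in the plasmid, remake them as a small supplementary pool, since another replicate would inherit the same gaps. Different losses in each run suggest a bottleneck.
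2. Test the DNA recovery. Yeast preps yield little plasmid, and your kits may differ considerably. Extract all four pellets with one method including zymolyase, in duplicate, and measure plasmid copies by qPCR. Aim for several million copies per sample going into PCR, with minimal cycling. If duplicates disagree, sampling during prep is the problem, and better preps could rescue both runs.
3. Check the transformations. If duplicates agree but the starting populations differ, you probably had too few transformants. Aim for at least 100 per variant and ten per barcode, and keep several million cells at every transfer.
4. Examine barcodes within variants. Wild-type barcodes that score as dead in both runs suggest misassignment or secondary mutations. Tighten the linkage filters, drop barcodes with low starting counts, and take the median per variant. Normalize each tile to its own stop and synonymous controls.
5. Compare selection strength. A smaller gap between stops and synonymous variants in run two would implicate the medium. If the gap is small in both, pilot stronger selection or 12 to 15 generations using wild type and a kinase-dead control. Exclude stops near the C terminus, which may retain activity.

If new preps and rescoring bring the correlation to around 0.8, you may not need a third run. Otherwise, fix the step that failed, use one batch of medium, and sample four time points so you can fit slopes.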